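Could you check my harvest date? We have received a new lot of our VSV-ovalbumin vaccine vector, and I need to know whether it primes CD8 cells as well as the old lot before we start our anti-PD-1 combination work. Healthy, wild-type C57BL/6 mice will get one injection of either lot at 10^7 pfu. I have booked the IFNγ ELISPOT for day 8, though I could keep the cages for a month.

Ovalbumin is a foreign protein in these mice, and they carry no tumor. An early harvest can mislead when VSV encodes a self-antigen in tumor-bearing animals, particularly at a dose split among pooled vectors, because that response may take about a month to become detectable. Your mice have no tolerance to ovalbumin and no tumor supplying more antigen, so expect a readily measurable response around the antiviral peak. Keep your day 8 booking.

Inject both lots on the same day into age- and sex-matched mice, and give a third group an irrelevant-antigen vector at the same dose. Purify splenic CD8 cells and plate them with the dominant ovalbumin peptide, a VSV peptide, or no peptide, using the same presenting cells throughout. Use two cell densities, since strong responses can saturate wells.

Subtract unstimulated spots from stimulated spots, multiply by 10^6, and divide by the CD8 cells plated. Compare the lots against an acceptance margin chosen beforehand. Holding the cages for a month is unnecessary for this question.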